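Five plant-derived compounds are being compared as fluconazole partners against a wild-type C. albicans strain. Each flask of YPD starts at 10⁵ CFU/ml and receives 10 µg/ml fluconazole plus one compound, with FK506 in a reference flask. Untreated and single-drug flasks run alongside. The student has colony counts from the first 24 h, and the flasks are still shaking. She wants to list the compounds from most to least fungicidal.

Picture the culture as a majority that dies and a small fraction, f, that survives and grows at rate g. A simple illustration is N(t) = N₀[(1 − f)e^(−kt) + fe^(gt)].

At first the dying term dominates, so the slope mainly measures k. Later the surviving term dominates, and k hardly matters. Two partners with identical early slopes can therefore finish logs apart. Dividing by the FK506 slope adds no information about survivors, and that reference can itself regrow.

The score must therefore come from a late count. She should sample every flask again at 48 and 72 h, wash the cells, and plate serial dilutions plus 100 µl undiluted without drug. She should rank by log₁₀[N₀/N(72)], calling three logs fungicidal, and report recovery as log₁₀[N(72)/lowest N], judged against replicates.

One colony represents 10 CFU/ml, so kills beyond four logs are tied. The cause of regrowth is unsettled and its timing is thinly documented, so she should continue sampling if the curves look likely to cross.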